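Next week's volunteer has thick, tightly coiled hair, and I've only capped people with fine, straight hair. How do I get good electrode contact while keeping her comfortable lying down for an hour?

Talk to her this week and plan the hairstyle together, since she knows how her hair behaves. Ask her to come with it washed and fully dry, without oils or leave-in products. If she is happy to, small flat cornrows with partings along your electrode positions work well, so send her a photo of the cap. If she already has braids, locs or a weave, work with the existing partings and check which sites are reachable.

Allow an extra 30 to 45 minutes. Measure over the hair as she'll wear it and have the next cap size ready. With loose hair, section it first and use soft, metal-free ties, especially if this is for MRI. At each electrode, ease the hair aside with a cotton swab, rub the scalp gently, and fill with thick gel from the scalp upwards. Do ground and reference first, and wait ten minutes before reworking stubborn sites, as impedance often falls by itself. Elastic netting helps hold down lifting electrodes, whereas excess gel just bridges them.

Keep knots and braid ends away from the back of her head, and use memory foam with a gap for the occipital electrodes, plus a knee bolster. Have her lie down for five minutes, then fix sore spots and recheck impedances.

Warn her that the gel will need washing out, and offer conditioner, a wide-toothed comb and time.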